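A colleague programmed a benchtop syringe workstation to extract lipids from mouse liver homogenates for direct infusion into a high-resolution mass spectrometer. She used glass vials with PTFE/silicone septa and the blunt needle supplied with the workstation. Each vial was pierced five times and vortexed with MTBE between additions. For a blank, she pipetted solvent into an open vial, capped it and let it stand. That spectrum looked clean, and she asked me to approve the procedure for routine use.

I would change the closures before approving it. Her blank only ever met an intact septum. In the sample vials, successive punctures crack the PTFE layer, and mixing then rinses the silicone behind it with MTBE. The released polysiloxanes enter the source alongside the lipids and can suppress their ionization, which subtracting a blank cannot undo.

She should switch to discs made only of PTFE. A drop in polysiloxane intensity on the order of a hundredfold is a reasonable expectation, although the evidence comes from one platform and she must confirm it on hers. Pre-slit septa are unlikely to help, because the slit exposes silicone from the start.

Her blunt needle must go too, since it can punch out fragments that block the syringe. A conical needle with a side port, point style 5, suits these discs. Because the holes stay open, she should hold vials at about 4°C and finish them promptly.

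Finally, she should put blanks with both closures through all five punctures and every vortex, then compare the ion series spaced 74.019 Da apart.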